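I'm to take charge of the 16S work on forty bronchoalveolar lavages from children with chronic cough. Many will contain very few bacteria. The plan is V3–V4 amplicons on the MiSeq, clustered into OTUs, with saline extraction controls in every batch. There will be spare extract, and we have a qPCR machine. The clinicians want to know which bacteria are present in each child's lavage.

I can't just cross out the saline taxa and hand over the rest. Minor contaminants are hit-and-miss, and most species from a single blank will surface in only one of five PCRs. Even with extra controls, I'd be crediting these children with plenty of bacteria they don't have. I need a reference inside each lavage's own reaction.

So my first task is to put one blank extract into five separate PCRs. It has to be divided before amplification, or the replicates will look deceptively alike. I'm looking for a dominant contaminant common to all five.

Assuming there is one, I'll remove OTUs with fewer than 50 reads and write down the top five contaminants from each extraction control in the run. Whichever of those is most abundant in a lavage sets that lavage's level, C.

Anything above C goes in the report, even if a control shows a little of it. Between 0.2 × C and C, a taxon must be missing from all blanks, and even then I'll only call it likely, since strays occasionally get to 0.8 × C. Under 0.2 × C it stays out, however clean the blanks are. If C were 3,000 reads, my lower line would be 600.

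Does 0.2 suit our kit? I'll express the blank taxa as fractions of each replicate's top contaminant and move the line to where sporadic ones begin piling up. Then I'll verify it with a diluted, staggered mock community, repeating when lots change.

The clinicians should know that some real taxa under about ten copies per PCR will be lost, that sparse replicates may still disagree, and that I can't resolve an organism that is itself a dominant contaminant.

If the five blanks share no dominant contaminant, or a lavage has none of those listed, I'll run qPCR. A substantial load lets me accept its taxa. Around or below 1,000 to 10,000 copies per sample, I'll amplify replicates and report only what repeats and isn't accounted for by controls.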